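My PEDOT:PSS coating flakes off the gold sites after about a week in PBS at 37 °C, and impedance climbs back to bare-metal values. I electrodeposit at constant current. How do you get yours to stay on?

My first choice would be to roughen the gold and deposit a thinner film. PEDOT:PSS has little chemical grip on smooth gold, so swelling gradually lifts it, which fits your return to bare-metal impedance. I'd address the causes in this order.

- The gold is probably too smooth. Plate nanostructured gold or platinum first to anchor the polymer. A brief etch in dilute iodine and potassium iodide also works, but calibrate it on spares because it can strip thin gold quickly.
- The film may be too thick, which increases swelling stress. Start at 50 to 100 mC/cm², for example 0.5 mA/cm² for 100 to 200 seconds, in 10 mM EDOT with about 0.7% NaPSS by weight. Use the lowest charge that meets your impedance target.
- The sites may carry processing residue. Before roughening, use oxygen plasma for about a minute at 50 to 100 W, then rinse in ethanol and water. Coat promptly after preparation.
- The current may be overoxidizing the polymer. Log the potential against Ag/AgCl and lower the current if it stays above about 1.0 V.

To tell these apart quickly, coat smooth and roughened sites at both your present charge and the lower one. Sonicate these spares for one to five minutes, comparing appearance and 1 kHz impedance. Whole sheets lifting from shiny gold suggest poor adhesion, while cracking in only the thicker films suggests stress. Confirm the winner with a three to four week soak at 37 °C.

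If it still lifts, electrograft an amine-functionalized EDOT adhesion layer, or deposit onto sputtered iridium oxide, a particularly good base for stimulation. GOPS, the commonly suggested crosslinker, is meant for spin-coated dispersions and isn't the fix for a plating bath.

Keep a few soak samples for impedance measurements only. Repeated voltammetry swells and shrinks the film, so your monitoring may be speeding up the failure.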